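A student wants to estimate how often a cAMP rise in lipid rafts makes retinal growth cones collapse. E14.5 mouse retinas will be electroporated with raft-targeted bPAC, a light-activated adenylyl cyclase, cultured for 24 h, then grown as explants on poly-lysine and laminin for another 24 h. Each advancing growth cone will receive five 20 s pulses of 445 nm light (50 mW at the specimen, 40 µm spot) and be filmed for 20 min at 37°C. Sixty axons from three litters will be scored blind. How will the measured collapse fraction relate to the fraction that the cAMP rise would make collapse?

The measured fraction will probably overestimate cAMP-driven collapse, perhaps greatly, because this illumination is likely to damage growth cones by itself.

A 40 µm spot has an area of about 1.3 × 10⁻⁵ cm², so 50 mW delivers roughly 4,000 W/cm². Five 20 s pulses add up to roughly 400 kJ/cm². bPAC responds to blue light in the range of milliwatts per square centimetre, so the planned intensity is many thousands of times what is needed. At 445 nm, endogenous flavins and other chromophores generate reactive oxygen species, and an injured growth cone collapses and retracts much as a signalling one does. Blind scoring of sixty axons cannot tell these causes apart.

The student should reduce the power to around a microwatt or less over that spot, then titrate it. Growth cones expressing catalytically inactive raft-targeted bPAC should receive identical illumination, with unilluminated axons showing spontaneous collapse. At a dose that leaves the inactive controls advancing normally, the excess collapse with active bPAC estimates the effect of cAMP.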